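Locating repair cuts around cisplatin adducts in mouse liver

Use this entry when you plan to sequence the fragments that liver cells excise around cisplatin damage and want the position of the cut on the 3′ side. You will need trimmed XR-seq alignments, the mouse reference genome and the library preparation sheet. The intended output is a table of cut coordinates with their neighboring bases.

1. Note the first three bases of your 3′ adapter. In human ultraviolet dimer libraries, and more weakly in Arabidopsis and yeast, the usual adapter's opening triplet is overrepresented just beyond short reads, probably because mispriming leads to real bases being trimmed. Whether cisplatin libraries share this problem is not established, so check yours.
2. Split the unfiltered alignments by read length, since pooling could hide an effect in short reads. Good mapping is no reassurance, because truncated reads also align.
3. For each length, calculate the fraction of reads whose next three reference bases, on the read's strand, equal that triplet.
4. Repeat the calculation several bases farther downstream to obtain a local baseline.
5. Compare the two fractions. A sharp spike right at the end of short reads flags the problem. In that case, discard reads of all lengths with a matching flank, exclude matching background sites, and distrust any lingering adapter-like motif. If the fractions are similar, build the table from the read ends as usual.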